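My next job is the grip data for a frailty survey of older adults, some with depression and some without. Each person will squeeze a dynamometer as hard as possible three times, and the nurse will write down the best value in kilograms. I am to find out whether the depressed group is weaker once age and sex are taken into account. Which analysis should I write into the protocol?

I would normally compare means, whose weakness is that a subgroup can drive them. When people choose between easy and hard squeezes for money, some depressed samples contain extra participants who always go hard, making the group seem more willing at low reward. Labs differ on that, so with choice data I would count those people and analyse with and without them.

Here, however, everyone is told to squeeze maximally, and I am measuring force. With no choices, that subgroup cannot exist. I will compare mean strength, adjusted for age and sex, with everyone included.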